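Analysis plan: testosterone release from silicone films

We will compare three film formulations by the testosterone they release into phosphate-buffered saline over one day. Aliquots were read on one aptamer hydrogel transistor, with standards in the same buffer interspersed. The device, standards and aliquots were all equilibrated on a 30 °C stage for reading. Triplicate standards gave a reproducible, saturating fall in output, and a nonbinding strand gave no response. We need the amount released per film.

The first decision is whether the standard curve applies to the aliquots. With an uncharged analyte, this sensor responds to a change in aptamer shape on binding. A curve can fail when it is carried to another temperature, because a different unbound conformation can weaken, abolish or invert the response. Here, everything was read at 30 °C in one buffer on one device, and the standards show a clear response under those conditions. The ordinary calibration applies, and no additional temperatures are needed.

We will subtract the blank baseline and fit the standards to S = Smax·c/(K + c). Here S is the output change, c is concentration, Smax is the negative plateau and K is the apparent dissociation constant. Residuals and the interspersed standards will be inspected for poor fit and drift.

Each aliquot will be converted by c = K·S/(Smax − S). Those near saturation will be diluted in the same buffer and reread. Concentration multiplied by dilution factor and bath volume gives the amount released. Formulations will be compared by analysis of variance, with the film as the unit of replication.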